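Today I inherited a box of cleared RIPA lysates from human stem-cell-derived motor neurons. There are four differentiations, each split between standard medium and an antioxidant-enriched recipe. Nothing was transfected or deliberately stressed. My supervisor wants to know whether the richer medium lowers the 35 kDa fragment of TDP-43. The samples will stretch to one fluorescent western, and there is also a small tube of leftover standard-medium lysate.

At resting levels this fragment is so scarce that an antibody can give a handsome full-length band and still miss it. My most important decision is therefore the primary.

I would ordinarily grab Proteintech 10782-2-AP. It is polyclonal, and its immunogen overlaps the fragment. But neither feature guarantees basal sensitivity, and nor do pictures from stressed or overexpressing cells. If my control band sits in the noise, I could overlook a fall of more than half, the sort that GSK3 inhibition can cause. I'll order the mouse monoclonal Abcam ab57105, which has the better chance of showing both species.

I shouldn't treat that as settled. Its support is narrow and comes from neuroblastoma cells, and other groups' experience is mixed. I'll spend the leftover tube comparing both antibodies, including a one-third load to mimic a large decrease. If I see no fragment, I'll doubt the reagent before deciding that these neurons don't cleave TDP-43. Exposing for longer may just brighten the background.

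For the real samples, I'll use a 4–12% gel and wet transfer onto PVDF. Assuming ab57105 passes, it goes on at 1:1,000 overnight at 4°C, followed by near-infrared anti-mouse.

I need one image with 43 kDa unsaturated, and probably an overexposed view to find 35 kDa. Each number must come from raw data where that particular band is unsaturated, with local background removed and no glow from the upper band in the fragment box.

Then I'll calculate full-length over loading control, fragment over loading control and fragment over full-length, each relative to its standard-medium partner. I'll trust a change more if both fragment ratios agree.

If more neurons become available, knockdown can test the band's identity. A caspase product should also rise with staurosporine and fall with Q-VD-OPh. My conclusion will cover soluble fragment only, because a fainter band could mean less cutting, faster removal or aggregation.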